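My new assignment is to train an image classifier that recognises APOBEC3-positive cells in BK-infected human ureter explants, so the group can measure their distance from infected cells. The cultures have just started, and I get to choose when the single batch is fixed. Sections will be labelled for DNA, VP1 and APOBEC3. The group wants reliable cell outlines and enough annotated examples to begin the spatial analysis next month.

Most people would choose tidy tissue at one or two weeks, once VP1 shows. That would leave me almost no true positives, and my classifier would learn background. APOBEC3 arrives with late cell damage, chiefly in VP1-negative cells flanking those being shed.

I will ask for infected and mock pieces at about three weeks, and annotate extrusion sites together with their neighbours. Since that timing is only provisionally established, I will verify inclusions and VP1-positive cells leaving the surface before training. Without those or APOBEC3, I probably need later tissue.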